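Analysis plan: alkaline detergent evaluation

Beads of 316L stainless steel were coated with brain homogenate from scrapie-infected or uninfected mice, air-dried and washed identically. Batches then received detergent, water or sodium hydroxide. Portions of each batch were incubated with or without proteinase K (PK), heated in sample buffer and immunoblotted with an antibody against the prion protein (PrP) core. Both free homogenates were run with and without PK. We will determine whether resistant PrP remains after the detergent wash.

PrP dried onto steel and digested there can survive as weaker bands at its undigested positions, without the usual 6–8 kDa downshift. Requiring that shift could pass contaminated beads as clean, so we will score both the 25–35 and 19–30 kDa regions.

A run will be accepted when these conditions hold at equal bead loads:

1. Infected and uninfected water-treated beads both show clear PrP without PK.
2. PK clears uninfected beads and uninfected homogenate.
3. Infected homogenate gives the shifted core.
4. Infected water-treated beads retain signal after PK.

Clearance of uninfected beads shows that binding alone does not protect normal PrP. If they retain signal, we will titrate PK until they clear and repeat the run.

PrP surviving digestion on detergent-treated infected beads will count as residual contamination, shifted or not, and will be compared with the water and sodium hydroxide groups. No fixed intensity ratio will apply.

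Evidence for the unshifted pattern is narrow, so our water controls will establish its appearance here. Blank lanes will not support claims of lost infectivity without a bioassay.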